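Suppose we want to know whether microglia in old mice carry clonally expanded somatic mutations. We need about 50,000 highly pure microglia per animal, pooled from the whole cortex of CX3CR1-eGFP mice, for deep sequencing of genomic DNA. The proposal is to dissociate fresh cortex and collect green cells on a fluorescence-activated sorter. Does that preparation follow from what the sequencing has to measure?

Each read samples one DNA molecule from the collected cells. If a fraction p of those cells are microglia, and a fraction f of the microglia carry a heterozygous mutation at a diploid site, the expected fraction of variant reads is pf/2. Contamination therefore dilutes the signal, and collecting too few cells leaves rare clones unsampled. The preparation must deliver purity and numbers.

Other requirements would appear if we were measuring RNA from cells at a particular location. Dissociation erases position and can alter expression, which would favour laser capture from frozen, dehydrated sections. There, plain freezing tends to give weak fluorescence, and fixing to keep the signal generally harms the RNA. We would then test unfixed brain perfused with sucrose and soaked in it overnight, in which bright eGFP microglia stay visible through ethanol and xylene.

Here, however, the molecule is genomic DNA and the region is the entire cortex. Neither position nor transcription enters pf/2. The cells also reach the detector alive, without being frozen or dehydrated, so their eGFP remains bright. The ordinary procedure follows.

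1. Perfuse with cold saline to reduce blood cells, some of which also express CX3CR1.
2. Dissect the cortex, strip the meninges, and save another tissue as a germline reference.
3. Dissociate the cortex, filter the suspension and remove myelin.
4. Add a viability dye and antibodies to CD11b and CD45.
5. Sort live, single, eGFP-positive, CD11b-positive, CD45-low cells in purity mode, using reporter-negative tissue to set the green gate.
6. Rerun a small aliquot to estimate p.
7. Extract DNA, sequence it alongside the reference, and estimate f as twice the variant fraction divided by p.

Sorting readily supplies tens of thousands of whole cells, whereas laser capture would slowly collect partial nuclei and fragments of their neighbours. We will dissociate the fresh cortex and sort as proposed.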